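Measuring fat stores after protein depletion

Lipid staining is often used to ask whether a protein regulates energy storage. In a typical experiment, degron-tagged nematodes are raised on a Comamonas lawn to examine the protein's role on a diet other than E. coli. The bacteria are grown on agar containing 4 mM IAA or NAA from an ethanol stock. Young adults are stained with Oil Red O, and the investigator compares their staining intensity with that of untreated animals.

Because fat stores respond to food supply, the auxin's form and solvent must be treated as experimental variables. At this dose, E. coli tends to grow less well with either free acid in ethanol than with potassium naphthaleneacetate (K-NAA) in water. Exchanging IAA for NAA is therefore no safeguard, although NAA and its salt supply the same active ion. The evidence is slight and may not extend to Comamonas.

To find out, spread equal inocula on plain agar, ethanol alone, each auxin, and K-NAA plus ethanol. The matching ethanol percentage is that of the stock divided by its dilution factor, so absolute ethanol diluted a hundredfold gives 1%. Unequal lawns call for less auxin, K-NAA or equal quantities of pregrown, concentrated cells. A dose of 1 mM is a sensible starting point, provided that depletion is confirmed.

Next, stain a preliminary batch raised on K-NAA and another raised on IAA, each accompanied by solvent and untagged controls. Phenotypes can diverge between these auxins, and neither is generally preferable. A marginal or unchanged fat level should be trusted only after both have been tried.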